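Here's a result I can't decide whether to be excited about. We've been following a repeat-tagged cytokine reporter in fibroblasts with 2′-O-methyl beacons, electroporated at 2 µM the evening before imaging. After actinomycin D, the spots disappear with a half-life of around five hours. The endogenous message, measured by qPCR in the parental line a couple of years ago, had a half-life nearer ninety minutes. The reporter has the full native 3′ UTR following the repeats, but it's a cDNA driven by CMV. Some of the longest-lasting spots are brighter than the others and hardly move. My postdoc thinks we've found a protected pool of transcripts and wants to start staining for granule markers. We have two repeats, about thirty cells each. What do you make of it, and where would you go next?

I wouldn't call it a protected pool yet. I'd suspect the loading first: overnight at 2 µM, 2′-O-methyl beacons on 3′ UTR repeats can raise reporter mRNA in some lines, probably by slowing decay, though that mechanism is unproven. Bright, immobile survivors suggest trapped or aggregated beacon, or probe-bound repeat fragments outlasting the message. An old endogenous measurement is also a poor comparator for a CMV cDNA.

1. Run actinomycin D on loaded and mock-loaded reporter cells, sampling at 0, 1, 2, 4 and 8 hours. Measure coding-region and endogenous RNA by specific qPCR. Slow decay only with beacons implicates the probe, while slow reporter decay in both implicates the construct.
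2. Use coding-region FISH to see whether persistent spots contain the message.
3. Load parental cells, where any spots are artifacts.

If beacons are responsible, find the lowest dose giving full detection, starting around 0.4 µM, recheck against mock and image within five hours of loading, or measure decay by FISH. Stain for granules if intact transcripts persist in clusters without beacons, across three experiments.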